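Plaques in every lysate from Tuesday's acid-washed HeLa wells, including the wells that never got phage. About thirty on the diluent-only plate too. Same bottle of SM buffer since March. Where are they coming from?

The March SM buffer is your likeliest source, probably contaminated by a pipette that handled concentrated phage. Plaques on the diluent-only plate place the problem in titering, though that plate also shares your host culture, top agar and pipettes.

1. Test the SM by plating old and fresh buffer with host from a fresh colony, new top agar and clean pipettes. Plaques only with the old buffer settle it. Discard it and anything made from it.
2. Check the host by plating Tuesday's culture alone in new top agar. If plaques appear, restart from the freezer stock in new broth.
3. Try the old top agar with fresh host and no buffer, and replace it if positive.
4. Include a plate with everything fresh. Plaques here suggest pipettes, bench aerosols or the frozen host itself, so repeat at another bench with borrowed equipment and host.

Meanwhile, wipe the bench with 10% bleach, since ethanol is unreliable against many phages, and clean the pipette barrels and water bath. Switch to filter tips and single-use SM aliquots, and handle concentrated stocks last.

Repeat Tuesday's experiment once blanks are clear, rather than subtracting thirty. If the saved lysates never touched the old SM, retiter them first, because clean no-phage wells would mean the run is salvageable.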